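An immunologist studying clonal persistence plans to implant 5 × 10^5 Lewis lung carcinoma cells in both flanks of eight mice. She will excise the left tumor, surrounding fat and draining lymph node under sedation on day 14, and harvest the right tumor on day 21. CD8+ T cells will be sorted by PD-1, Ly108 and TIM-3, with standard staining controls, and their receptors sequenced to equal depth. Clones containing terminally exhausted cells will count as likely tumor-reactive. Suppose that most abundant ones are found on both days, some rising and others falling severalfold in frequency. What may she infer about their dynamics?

If her inference proved wrong despite clean staining and equal depth, I would look first at the substitution of one tumor for another, since side and day change together. Could the tumors already differ severalfold on day 14? For rare clones, they easily could. But identical tumors implanted together share antigens and recruit from one circulating pool, so I expect abundant clones to be fairly well matched. Same-day pairs would measure that background.

I also wonder about surgery, which removes antigen and a lymph node while causing inflammation. It would have to affect clones unequally to reorder their frequencies. The right tumor keeps its own draining node and resident cells, so I doubt this dominates, although the dynamics are those of an operated mouse.

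I think she may infer that abundant, likely tumor-reactive clones persist over the week, and that the larger shifts probably reflect differing expansion and contraction in relative terms. I would want the same-day baseline before classifying individual borderline clones. A falling frequency need not mean fewer cells, and these data do not separate proliferation from recruitment or death, or show that terminally exhausted cells themselves survived, since progenitors may replenish them.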